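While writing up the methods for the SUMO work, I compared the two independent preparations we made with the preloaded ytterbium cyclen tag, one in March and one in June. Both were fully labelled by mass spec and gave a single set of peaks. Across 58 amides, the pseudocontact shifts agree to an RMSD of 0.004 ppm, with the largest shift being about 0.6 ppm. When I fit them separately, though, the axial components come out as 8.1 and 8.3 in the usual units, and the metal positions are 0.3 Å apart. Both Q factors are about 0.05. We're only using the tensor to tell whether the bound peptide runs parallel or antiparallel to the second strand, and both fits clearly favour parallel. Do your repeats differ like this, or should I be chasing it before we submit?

There's nothing to chase, as that is very good agreement for independent preparations. An RMSD of 0.004 ppm is around the precision of peak picking, and the axial components differ by only about 2.5%. Metal position and tensor magnitude also trade off in the fit: a metal slightly farther away with a slightly larger tensor predicts almost the same shifts, so a 0.3 Å displacement is unremarkable. Most importantly, both fits clearly give the same peptide orientation.

I'd report both and present the repeat as evidence of reproducibility. For the methods, you could write: "Two independently prepared samples gave pseudocontact shifts agreeing to an RMSD of 0.004 ppm over 58 amides. Separate fits yielded axial components of 8.1 and 8.3 × 10⁻³² m³, metal positions 0.3 Å apart and Q factors of approximately 0.05. Both supported the parallel orientation of the bound peptide."

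Say which fit you used for the figures, and go ahead and submit.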